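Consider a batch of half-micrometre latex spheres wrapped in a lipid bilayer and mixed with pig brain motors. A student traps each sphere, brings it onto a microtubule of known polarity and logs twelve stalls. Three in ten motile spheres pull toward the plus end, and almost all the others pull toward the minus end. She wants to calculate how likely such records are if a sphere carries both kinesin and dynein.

Every stall comes from a contact patch of about 0.06 µm² on a sphere whose area is about 0.8 µm². A diffusing motor stays there for roughly area/(4D), around 10 ms at D = 1.4 µm²/s, whereas binding takes hundreds of milliseconds or more. Rotation is probably restricted too. Twelve stalls therefore amount to one draw of engaged motors.

A second draw requires a fresh orientation. She must raise the sphere off the track and glass, release it briefly to tumble in sight, then recapture it and record on the same microtubule.

Let p be the probability that a sphere with both motors pulls plus-ward on a draw. For similar spheres and independent draws, two active placements disagree with probability 2p(1−p), and n all agree with probability pⁿ + (1−p)ⁿ. At n = 1 the latter equals one, so her one-way records cannot exclude either motor. With p = 0.3, it drops below 5% at nine placements.

She should retest up to that number, assigning both motors once both directions appear. The proposed mechanism is uncertain, so she should rely on measured reversals.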